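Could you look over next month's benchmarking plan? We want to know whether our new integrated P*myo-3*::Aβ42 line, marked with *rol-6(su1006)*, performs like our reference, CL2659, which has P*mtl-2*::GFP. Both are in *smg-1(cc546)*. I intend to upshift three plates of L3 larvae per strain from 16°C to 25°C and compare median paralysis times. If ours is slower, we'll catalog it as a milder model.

Change the reference before you start. Anecdotally at least, Roller strains become paralyzed later than GFP-marked strains bearing the same construct, so your line could look milder without its Aβ being any less toxic.

Get CL4176, an established inducible Roller strain, and score it alongside yours in several independent runs. Collect worms from both 24 hours after upshift for an Aβ immunoblot, because sharing a marker doesn't guarantee equal expression. Unequal signals would leave any timing difference confounded. Base your catalog entry on the CL4176 comparison and its blot.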